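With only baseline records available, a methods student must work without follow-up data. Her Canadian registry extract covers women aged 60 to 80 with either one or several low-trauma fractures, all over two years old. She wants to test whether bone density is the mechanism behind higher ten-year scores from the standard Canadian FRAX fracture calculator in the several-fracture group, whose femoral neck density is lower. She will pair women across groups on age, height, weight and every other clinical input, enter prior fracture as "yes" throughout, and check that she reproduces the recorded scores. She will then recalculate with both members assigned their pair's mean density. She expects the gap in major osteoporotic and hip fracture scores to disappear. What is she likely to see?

The outcome depends on what the calculator receives. Standard Canadian FRAX uses age, sex, height, weight, a set of yes-or-no clinical factors and femoral neck density. It returns the same probabilities whenever those inputs are the same.

The first possible obstacle is that several fractures carry more real risk than one, which might leave a residual gap. However, prior fracture is a single yes-or-no entry, and every woman is entered as "yes", so the number of fractures never reaches the calculation. Recent fractures also carry extra risk, but the standard calculator has no recency input, and all these fractures are over two years old.

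The recorded scores might have come from another version or included manual adjustments. Her plan to reproduce them would expose any material discrepancy before she changes the densities.

Risk also rises nonlinearly with falling density, and the effect varies with age. A pair's new score therefore need not equal the average of its two original scores. Both women nevertheless move to the same point on the same curve, because their other inputs match. If matching on age or body size is approximate, small residual differences may remain, attributable to those mismatches.

Finally, the lack of follow-up would prevent a test of who actually fractures, but her question concerns calculated scores, which require only baseline data. The result follows from the calculator's construction and does not show that the groups would have equal real risk at equal density.

She should therefore see both the major osteoporotic and hip fracture gaps disappear, exactly so for exactly matched pairs. Bone density accounts for the score difference between these matched women, and she can proceed as planned.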